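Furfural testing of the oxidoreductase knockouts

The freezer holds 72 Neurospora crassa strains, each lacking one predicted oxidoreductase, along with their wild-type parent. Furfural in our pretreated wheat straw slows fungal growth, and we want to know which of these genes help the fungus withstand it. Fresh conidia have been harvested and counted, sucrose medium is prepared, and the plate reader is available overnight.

1. Test every strain on agar and in microplates. A knockout can be clearly sensitive on agar while its optical density matches wild type. Evidence for this is limited, so note how often your formats disagree.
2. Calibrate each format with wild type at 0, 15, 30 and 60 mM. Retain a moderate and a strong dose, since defects may show at only one.
3. Spot equal inocula in independent triplicates, including wild type and untreated controls. Measure radii for several days, because strong doses stall even wild type. Record the delay, then fit the subsequent extension rate.
4. Divide each mutant's treated/untreated rate ratio by wild type's. This corrects for general slowness, and values below one indicate sensitivity.
5. Score liquid lag and 20-hour inhibition separately, since either can change alone.
6. Keep anything reproducibly more sensitive than the wild-type range on any measure, because one format may miss it.
7. Complement hits in the revealing format, and count germination at four and six hours to identify early defects. Recheck on straw, since carbon source alters tolerance.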